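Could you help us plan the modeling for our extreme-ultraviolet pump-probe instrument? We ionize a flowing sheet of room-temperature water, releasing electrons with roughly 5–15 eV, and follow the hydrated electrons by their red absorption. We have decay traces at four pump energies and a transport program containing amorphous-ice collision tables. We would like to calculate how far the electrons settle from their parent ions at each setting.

Replace the program's elastic table with liquid-derived mean free paths and their matching angular distributions, obtained from microjet photoelectron measurements and ab initio calculations. Whether light or fast particles free the electrons, ice values randomize their direction too slowly, even when correctly applied as isotropic momentum transfer. Below 20 eV, distances can come out severalfold too long, and rescaling cannot repair every energy.

Then proceed in this order.

1. Convert the paths with σ_el = 1/(nλ_el), taking n = 33.4 nm⁻³. Retain the ice vibrational losses.
2. At each energy, build the cumulative distribution of (dσ/dΩ)sin θ and invert it for θ. Use a uniform azimuth.
3. Verify that σ_el(1 − ⟨cos θ⟩) recovers the liquid momentum-transfer cross section, roughly 3–10 times below σ_el across 1–100 eV. Without angular tables, use that liquid momentum-transfer value isotropically as a second choice.
4. Beneath the tabulated energies, let elastic scattering keep rising toward zero energy, while vibrational cross sections peak near 1 eV and then drop. Vary both extrapolations.
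5. Benchmark against photoinjection below 2.5 eV and the radiolysis root-mean-square separation of about 7–8 nm at 8–14 eV, repeating with a full secondary spectrum. Multiply Gaussian spur widths by √3 first. Above a few hundred eV, compare approximately with continuous-slowing-down ranges.
6. If 5–15 eV distances stay long, try transient anion capture before adjusting elastic data. Start from gas-phase dissociative attachment divided by about seven, plus short-range autodetachment, with both ending the track locally. Report runs with capture on and off.

This advice rests on one framework whose capture and vibrational extrapolation were fitted to those benchmarks, so agreement does not prove capture. Experience elsewhere is mixed, which makes your own benchmarking essential. The recipe is unestablished for ice, vapor or hot water, and classical trajectories are doubtful below 0.1–0.2 eV.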